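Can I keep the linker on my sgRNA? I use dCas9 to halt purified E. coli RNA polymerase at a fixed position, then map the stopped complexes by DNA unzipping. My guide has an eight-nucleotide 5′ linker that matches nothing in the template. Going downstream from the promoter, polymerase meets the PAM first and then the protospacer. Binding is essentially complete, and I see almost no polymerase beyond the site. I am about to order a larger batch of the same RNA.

Yes, order the same guide. An unpaired 5′ linker matters when polymerase approaches from the PAM-distal side. There it rezips the DNA bubble and pushes the guide off from its 5′ end, and a dangling tail probably gives that separation a head start. Your polymerase meets the PAM first, so it stops at the opposite face of the complex. In that orientation, expect read-through near zero with or without the linker, just as you see. You need neither trimming nor a bridging extension. Keep your usual no-dCas9 control and carry on mapping.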